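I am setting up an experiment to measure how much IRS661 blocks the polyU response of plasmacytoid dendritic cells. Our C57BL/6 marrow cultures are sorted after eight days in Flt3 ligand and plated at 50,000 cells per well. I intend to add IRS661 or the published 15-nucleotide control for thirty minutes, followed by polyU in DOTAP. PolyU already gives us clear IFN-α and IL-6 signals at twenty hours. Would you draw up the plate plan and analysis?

The most important change is to replace the 15-mer. Although described as inactive, at 1 µM it can provoke strong IL-6 and some IFN-α from mouse pDCs, and it can boost their IL-6 response to polyU. IRS661 would then look more effective than it is. IFN-α in the polyU wells may give no warning.

1. Order IRS661 in scrambled form, as a fully phosphorothioated 20-mer with unchanged base composition. The rearrangement must destroy the 5′ inhibitory motif and avoid new CpGs or guanine runs. Choose a tested scramble if possible, and otherwise order two.
2. Dose the scramble and IRS661 at 1 µM each. Repeat the validation if you go higher, because a control can become inhibitory at around 5 µM and make the antagonist look weaker.
3. Assign plate rows to vehicle, scramble and IRS661. Assign column blocks to medium, DOTAP alone and polyU in DOTAP. The first two blocks reveal what the oligos do without agonist.
4. Run both ELISAs on every combination, and repeat with cultures from separate mice.
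5. Require the scramble to remain at baseline in the first two blocks and to match vehicle in the third. Its stimulated ratio to vehicle should sit near one, with uncertainty far smaller than the inhibition you hope to detect. Change the sequence if it stimulates, and reduce both oligo doses if it suppresses.
6. Subtract the medium-plus-vehicle value from the stimulated values, then calculate 1 − (IRS661 / vehicle) and 1 − (IRS661 / scramble) for each cytokine. Report both. A gap between them means the control is affecting your answer.

The concern about the 15-mer rests on one laboratory's work, and no scramble is guaranteed to be inert in your strain. This layout tests yours directly. Buying a cleaner batch of the 15-mer is unlikely to help, since endotoxin-free material can also stimulate.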